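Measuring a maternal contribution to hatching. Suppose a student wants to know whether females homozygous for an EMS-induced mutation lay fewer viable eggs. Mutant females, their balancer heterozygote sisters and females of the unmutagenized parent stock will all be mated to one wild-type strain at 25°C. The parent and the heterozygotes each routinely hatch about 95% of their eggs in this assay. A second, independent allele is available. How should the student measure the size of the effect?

Hatch data come from letting mated females lay on agar plates, counting the eggs, and returning to count those that have hatched. Every failure enters the total, including any that the stock would suffer without the mutation.

That matters when the parent itself hatches poorly. One Zuker *bw; st* stock hatches only about half its eggs, some 30 points below partly outcrossed balancer heterozygotes, so the apparent deficit depends on the control. Such a gap calls for staging embryos with and without eggs that have not completed cycle 1.

Here, both controls hatch about 95% under the very conditions to be used, and the parent is a sound baseline. The student should score 300 to 400 eggs per genotype, spread over several collections, after 48 hours. The deficit is the parental percentage minus the mutant percentage, reported with its variation among collections. A similar deficit with the second allele points to the gene, which transgenic rescue can confirm. The student should compare directly with the parent, keeping every egg in the count.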